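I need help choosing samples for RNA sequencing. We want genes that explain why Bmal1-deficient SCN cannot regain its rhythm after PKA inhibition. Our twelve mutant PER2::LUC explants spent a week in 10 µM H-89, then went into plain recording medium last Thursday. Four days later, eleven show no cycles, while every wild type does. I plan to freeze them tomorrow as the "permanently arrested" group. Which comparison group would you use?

Your explants have had only one medium change since H-89. At that stage mutants are usually still arrhythmic, despite the drug's reversibility and prompt wild-type recovery, and most restart following another. You could be sequencing a temporary pause.

Hold off freezing. Give all groups a second transfer into inhibitor-free luciferin medium, record for a week or longer, and assign labels according to whether repeated peaks return. The evidence for this is modest, but those traces will test it directly. Choose a comparison group only if any persistently arrested explants remain.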